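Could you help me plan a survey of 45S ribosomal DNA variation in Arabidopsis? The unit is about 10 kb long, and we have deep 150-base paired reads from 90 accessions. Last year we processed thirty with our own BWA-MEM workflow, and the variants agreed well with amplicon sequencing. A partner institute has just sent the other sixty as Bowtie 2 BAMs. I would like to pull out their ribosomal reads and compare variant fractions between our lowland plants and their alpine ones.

Start by remapping your partner's sixty accessions, before you pull out any reads.

A genome aligner must divide ribosomal reads among the assembled units and any similar fragments elsewhere. Two pipelines can divide them differently. Putting the extracted reads onto a common unit afterward will not undo this, because missing reads stay missing and intruders contribute their differences as false variants. Since pipeline coincides with habitat in your samples, such errors could look like alpine adaptation.

1. Ask for the original FASTQ files. Failing that, group each complete BAM by read name and convert it to paired FASTQ, including unmapped reads. Converting only the ribosomal region would preserve the original selection.

2. Map all reads to the whole genome with last year's BWA-MEM version, options, and reference file. Your amplicon agreement supports that particular combination. I would omit this step only if several accessions, processed both ways, gave matching calls.

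3. Extract reads within strict repeat boundaries. Retain multimappers, since genuine repeat reads often have no unique placement, and avoid generous flanks that admit related sequence.

4. Realign those reads to a single 45S unit and use a caller that handles low fractions, down to about 1%. With hundreds of copies per plant, you will miss variants confined to a few copies, and you cannot tell which copies carry the ones you detect.

5. Align the available reference copies with each other and flag positions where they differ as possible artifacts.

6. Sequence repeat-specific amplicons from some of the new accessions. Count shared calls as TP, extra genome calls as FP, and missed amplicon calls as FN. Calculate F1 = 2TP/(2TP + FP + FN) separately for each institute.

The evidence for this pipeline sensitivity is limited and comes from the human LPA repeat. Its size in your plants is unknown, so rely on your own comparisons before interpreting habitat differences.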